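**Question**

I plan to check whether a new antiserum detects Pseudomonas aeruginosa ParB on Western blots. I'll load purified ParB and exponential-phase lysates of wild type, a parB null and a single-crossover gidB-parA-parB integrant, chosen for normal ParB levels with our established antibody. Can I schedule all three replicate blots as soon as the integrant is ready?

**Best answer**

Choosing a strain by its band can mislead when the band is taken as evidence of something further downstream. An integrant like yours can have apparently normal ParA and ParB while still losing chromosomes and swimming poorly, which is why tests of what the mutation causes call for restoring the native locus.

Your conclusion, though, concerns only whether an antibody sees a protein. The integrant may well segregate badly, but its lysate will contain ParB, as your established antibody will have shown. Its behaviour cannot change that answer.

So yes, go ahead on that schedule. Use three independent sets of cultures, load equal total protein, and look for a band matching purified ParB that appears in wild type and integrant and is absent from the null.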